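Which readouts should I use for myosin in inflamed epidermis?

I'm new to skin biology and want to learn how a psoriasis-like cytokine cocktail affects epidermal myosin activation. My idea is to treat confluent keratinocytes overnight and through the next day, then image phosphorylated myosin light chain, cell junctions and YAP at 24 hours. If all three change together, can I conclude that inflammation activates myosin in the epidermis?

Best answer: No. The choice of culture decides which direction you see. Psoriasis-like cytokines raise myosin light chain phosphorylation in keratinocyte monolayers and lower it in reconstructed human epidermis at 24 hours. Matching tissue stiffness doesn't help, because monolayers also show the rise on soft gels.

Your three readouts would only appear to confirm each other. Junctions are disrupted and YAP enters nuclei in both models, and monolayers do both even with myosin inhibited. One possible reason for the mismatch is that monolayers can still pull on focal adhesions, while weakened junctions in tissue cannot anchor force. Measuring in tissue works whatever the cause.

Grow airlifted epidermis on inserts, allowing about two weeks plus sectioning. Apply IL-17A, IL-1α, oncostatin M, TNFα and IL-22 at 10 ng/mL each for 24 hours, with untreated controls. Stain paraffin sections for mono- and diphosphorylated myosin light chain, and quantify background-subtracted intensity per field.

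Keep your confluent cultures for following the direction of junction and YAP responses, and take your myosin conclusion from the sections.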